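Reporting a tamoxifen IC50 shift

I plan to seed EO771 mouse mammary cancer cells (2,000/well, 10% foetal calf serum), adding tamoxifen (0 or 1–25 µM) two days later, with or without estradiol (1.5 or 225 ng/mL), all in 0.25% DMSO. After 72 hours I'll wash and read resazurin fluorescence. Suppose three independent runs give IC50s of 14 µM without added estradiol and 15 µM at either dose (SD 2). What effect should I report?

I start with what resazurin measures, which is the reducing activity of the cells left after washing. It falls whether tamoxifen blocks estrogen receptors, impairs mitochondria or makes cells die and detach. Around 14 µM, tamoxifen commonly does the latter things through membrane and lysosomal effects, and EO771 cells have little ERα. If receptor signalling played no part at all, I would expect an IC50 of roughly 10–20 µM that barely moved with estradiol, much like these numbers. That limits the mechanistic interpretation, but the comparison remains valid.

Could the controls already contain enough hormone to hide an effect? I wonder about the cells making their own, but that needs aromatase and an androgen supply. The additions are about 5.5 and 830 nM, and a few thousand mammary cells with only traces of serum precursors are very unlikely to approach either. Serum itself supplies roughly picomolar to tens of picomolar estradiol, and any phenol red adds weak estrogenic activity. That background could partly activate a receptor, but the additions would still greatly increase competition with tamoxifen, so I don't expect it to conceal a substantial rescue.

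Then I size up the difference. It is 1 µM, or about 7%, against an SD of 2 µM. With three runs per condition, an unpaired 95% confidence interval is roughly −3.5 to +5.5 µM. Pairing log IC50s within runs could narrow that, with each curve normalised to its own tamoxifen-free wells at the same estradiol dose.

I would report that added estradiol at 1.5 or 225 ng/mL produced no detectable change in tamoxifen's 72-hour resazurin IC50 in 10% serum (15 versus 14 µM, SD 2, three runs), and give the interval. A modest shift remains possible, but a doubling is inconsistent with these data. The result fits receptor-independent toxicity without proving it.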